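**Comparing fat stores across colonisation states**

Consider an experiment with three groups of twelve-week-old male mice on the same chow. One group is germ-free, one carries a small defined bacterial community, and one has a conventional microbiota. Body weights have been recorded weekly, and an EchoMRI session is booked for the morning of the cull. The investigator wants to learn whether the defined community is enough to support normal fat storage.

A result taken straight from the scanner would probably make the germ-free mice look fatter than they are, and could erase a true difference. The full caecum weighs roughly 3 g in these animals, 1.5 g with a minimal community and 0.5 g in conventional mice. EchoMRI appears to assign germ-free caecal contents sometimes to water and sometimes to fat. In an animal carrying only 2–4 g of fat, the error may be slight or may approach half the reading.

Such variation rules out a fixed correction. Calibration does not address gut contents, and deducting the caecum from body weight leaves the fat value untouched. Scanning the carcass without its caecum introduces a fresh artefact, since conventional fat readings can then rise.

The primary outcome should therefore be dissected depot mass, obtained as follows.

1. Scan the living animals if lean mass is wanted. It is affected fairly evenly across groups and remains a usable covariate.
2. At the cull, one worker weighs each mouse, then removes and weighs the full caecum, whose size would betray the group.
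3. A second worker, unaware of group and caecal size, excises and weighs the interscapular brown, inguinal white and visceral white fat along fixed anatomical boundaries.
4. Compare each depot in grams. To allow for size, fit depot mass = intercept + group effect + slope × size. Use lean mass or body mass minus full caecum, because about a tenth of a germ-free mouse's total weight is caecum.

Report the depots as an index of adiposity, since some fat lies outside them. Scans alone cannot establish that the groups have similar fat mass.

This guidance rests on limited evidence from young, chow-fed males, without confirmation by chemical analysis. To check it locally, plot scanned fat against summed depots by group and look for higher or more scattered germ-free values.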